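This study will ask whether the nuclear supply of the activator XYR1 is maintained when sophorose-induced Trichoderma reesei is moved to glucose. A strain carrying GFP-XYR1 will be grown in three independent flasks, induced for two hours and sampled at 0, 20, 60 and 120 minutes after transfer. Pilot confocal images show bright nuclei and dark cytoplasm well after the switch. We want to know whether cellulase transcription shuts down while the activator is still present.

The nuclei stay bright in a fungus where free GFP appears to cross the nuclear envelope poorly. Because GFP resists proteolysis, XYR1 could be destroyed and leave its fluorescent tag behind, producing exactly the pilot images. Our primary measure will therefore be full-length fusion on time-matched Western blots.

**Strain.** We will test amino-terminal and carboxy-terminal tags in a deletion background and proceed with a fusion that restores function.

**Sampling.** At every time point, we will image each culture and at once freeze mycelium from the same flask. Extraction will be cold, with protease inhibitors.

**Blots.** Lanes will receive 20 µg of protein and be probed with anti-GFP. Membranes will span the full-length fusion and free GFP, near 27 kDa. An untagged strain will identify nonspecific bands, a light load of a GFP-only strain will mark the free tag, and a stable fusion will help expose degradation during handling. We will also image the GFP-only strain to check equilibration across the nuclear envelope.

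**Calculation.** Using unsaturated exposures, we will plot the loading-normalized full-length signal for each flask, together with:

Intact fraction = full-length signal / sum of all GFP-specific bands.

**Decision.** A consistently high fraction will justify using fluorescence as a proxy. A falling fraction will mean that abundance is reported from the full-length band, with nuclear amounts established by blotting nuclear fractions. We will conclude that transcription stops with XYR1 still present only if intact protein remains as cbh1 transcripts decline.

**Turnover.** Parallel cultures will receive cycloheximide, initially 50 µM, to test whether the full-length band is lost faster than fluorescence.

**Limits.** The size of any overestimate is unknown, and whole-cell blots cannot show where degradation occurs. For samples with images alone, we will report persistent nuclear fluorescence and state that intact XYR1 was not determined and may have decreased.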